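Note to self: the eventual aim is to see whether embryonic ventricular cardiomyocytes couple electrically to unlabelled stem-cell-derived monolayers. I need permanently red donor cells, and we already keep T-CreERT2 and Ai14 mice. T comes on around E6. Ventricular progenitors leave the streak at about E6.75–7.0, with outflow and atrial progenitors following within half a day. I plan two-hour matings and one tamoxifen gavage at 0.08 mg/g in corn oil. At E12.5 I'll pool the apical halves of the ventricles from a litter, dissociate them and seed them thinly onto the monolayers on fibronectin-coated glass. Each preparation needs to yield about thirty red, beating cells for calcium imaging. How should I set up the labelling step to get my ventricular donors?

The tamoxifen first has to leave the oil, pass through the dam's liver and reach the embryos as active metabolites. Useful recombination should begin roughly six to twelve hours after gavage and continue for a day or more. Dosing when ventricular progenitors leave the streak would therefore be late, because they are then shutting down T and losing CreER. The drug needs about half a day's head start, which your two-hour matings can place well enough despite variation between littermates.

Lingering drug will also label outflow, atrial and other mesodermal progenitors. That would spoil a selective fate map, but your dissection supplies the selectivity, since atria and outflow tract stay behind when you take the apical halves. Once recombined, Ai14 stays on through every division, so the colour won't dilute by E12.5.

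The apical tissue will carry some red endocardial, epicardial and blood cells into the suspension. They don't beat by themselves, and thin seeding should let you distinguish a contracting donor from a cell being tugged by the monolayer. The tdTomato protein is far too large to cross gap junctions, so coupling won't turn host cells red. Unlabelled donor myocytes will come along too, but at low density they should rarely touch a red one.

Dissociation and attachment will lose many cells. Even so, a litter's apices should contain tens of thousands of myocytes, so modest labelling leaves ample room above thirty. The more plausible way to lose a preparation is tamoxifen compromising the pregnancy, which argues against raising or repeating the dose.

Give the single 0.08 mg/g gavage at E6.25, counted from the midpoint of mating, using T-CreERT2 males with homozygous Ai14 females. Check the hearts under fluorescence before pooling and keep only red ones, since a heterozygous sire leaves half without Cre. I can't predict the labelled fraction closely, but I'm fairly confident you will have enough donors.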